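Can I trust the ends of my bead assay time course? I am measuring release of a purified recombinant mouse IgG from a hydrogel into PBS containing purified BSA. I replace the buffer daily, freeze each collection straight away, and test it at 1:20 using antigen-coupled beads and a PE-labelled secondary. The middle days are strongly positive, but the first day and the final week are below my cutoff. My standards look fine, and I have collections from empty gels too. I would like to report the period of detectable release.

**Best answer:** Yes, the standard analysis suits your samples.

There is a situation in which I would distrust that pattern. Fresh or promptly frozen serum contains active complement, which can apparently cover antibody on the beads and keep the secondary from binding. Signals may drop severalfold, erasing the weak ends of a time course while strong controls still look positive. For serum, one considers heating at 56°C for 30 minutes and testing at low dilution against heated negatives.

Your samples contain recombinant antibody, PBS and purified BSA. Nothing there supplies active complement, so leave them unheated and do the following.

1. Prepare standards from the same antibody in the same release buffer, and run them on each plate.
2. Measure about 25 empty-gel collections at your sample dilution. Set the cutoff at their mean plus three standard deviations.
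3. Confirm that antigen-free beads stay near background, so that sticky gel material is not being counted as antibody.
4. Run a twofold dilution series of one strong collection. Within the working range, dilution-corrected concentrations should agree.
5. Read concentrations from the standard curve, multiply by the dilution factor, and multiply by the collected volume to obtain each day's release. Only quantify values within the curve's reliable range.
6. Repeat borderline collections, then report the first and last days above the cutoff. Describe the other days as not detected under these conditions, and state the detection limit.

If you need more sensitivity, you can test less dilute samples, provided that you measure the blanks at that dilution too.

Should you later implant the gels and collect mouse serum, revisit the question. Heating has helped in some laboratories and done little in others, so check split aliquots, heated and unheated, before adopting it. Your present buffer samples need no such step.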